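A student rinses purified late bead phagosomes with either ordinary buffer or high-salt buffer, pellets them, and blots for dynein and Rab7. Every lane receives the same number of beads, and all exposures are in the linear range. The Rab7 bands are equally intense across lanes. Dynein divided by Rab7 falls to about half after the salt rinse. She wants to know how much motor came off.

Band intensity scales with organelles loaded times protein per organelle. Dividing two bands cancels loading, so relative to control, R = dynein retention/Rab7 retention.

Trouble arises when the reference leaves. Cholesterol extraction can halve Rab7 and flotillin while dynein merely disperses, giving R = 2 even as transport fails. Reports of that vary, so check the reference per bead.

Here equal bead numbers give equal Rab7, making its retention 1. The ordinary ratio therefore equals dynein retention, and she can report that about half the motor came off.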